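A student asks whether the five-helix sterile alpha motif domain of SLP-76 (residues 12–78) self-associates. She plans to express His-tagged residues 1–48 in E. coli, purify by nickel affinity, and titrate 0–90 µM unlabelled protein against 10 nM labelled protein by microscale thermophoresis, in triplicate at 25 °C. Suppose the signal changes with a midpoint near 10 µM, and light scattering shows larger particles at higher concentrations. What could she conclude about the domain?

Consider what her protein experiences as it leaves the ribosome. It stops at residue 48, so it carries only 37 of the domain's 67 residues, enough for roughly three of the five helices. A sterile alpha motif folds as a single bundle, with the C-terminal helix helping to complete its hydrophobic core. Bacterial expression is usually fine for such domains, but this chain lacks much of what it needs to pack against, and will probably remain partly folded with core residues exposed.

The nickel column captures it by its tag regardless of shape. During concentration and incubation, those exposed residues can then bury themselves against other copies. At 10 nM the labelled molecules seldom stick together, but as unlabelled protein reaches micromolar levels they can join clusters, changing their thermophoresis. That could readily give both a reproducible midpoint near 10 µM and larger particles. Genuine oligomerisation would give the same two observations, so light scattering does not distinguish them. The fragment might retain part of a native interface, but with nearly half the domain missing, non-native association is the likelier explanation.

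She could conclude only that tagged residues 1–48 associate or aggregate under these conditions. The result would not establish whether the domain self-associates, and 10 µM should not be reported as its dissociation constant. She should make residues 1–78 or 12–78, preferably remove the tag, and confirm folding by circular dichroism with a cooperative melt, or by NMR. She can then repeat the titration and test for reversible, defined oligomers by size-exclusion chromatography with multi-angle light scattering.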